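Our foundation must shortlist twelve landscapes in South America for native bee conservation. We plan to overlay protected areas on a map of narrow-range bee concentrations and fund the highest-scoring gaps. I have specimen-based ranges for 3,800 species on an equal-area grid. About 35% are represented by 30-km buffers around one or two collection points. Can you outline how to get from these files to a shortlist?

Settle the species weights before ranking any gaps. Ordinary inverse-area weights could send your money to field stations and roadside stops, because bees collected once usually range far beyond their buffers.

Keep all species and sum **1/(range area + c)** in each cell, beginning with **c = 60,000 km²**. This is some twenty buffers, large enough to reach plausible true ranges. A buffer-sized minimum would barely help.

That number is a judgment from map inspection, untested against true ranges. Therefore, outline the highest-scoring tenth of land for 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Use the least damping that removes most lone spots at collection points while well-established small centers survive. Too much would cost you real pockets of endemism.

Now overlay the reserves and rank the unprotected landscapes. Favor those that hold up at neighboring constants, and tell your board which ones do not. Some bias will remain, so check the finalists against smoothed record density. Where a candidate coincides with an isolated collecting peak, survey its surroundings before committing funds.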